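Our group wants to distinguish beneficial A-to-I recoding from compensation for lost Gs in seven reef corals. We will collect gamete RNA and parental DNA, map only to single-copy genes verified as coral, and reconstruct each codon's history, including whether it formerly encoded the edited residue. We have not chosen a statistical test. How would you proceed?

Symbiont contamination would worry most people, but your verified gene set addresses it.

The weak point would be treating a former state as today's optimum. Survival in the past establishes tolerance, and leaves open whether having two states is better than either. Codons that formerly held G are thus natural candidates for both your explanations, and calling them compensatory could understate benefit.

Leave them in and test a consequence of every site preferring one fixed base. For each descendant, infer ancestral editing from other species. Tally recoding and synonymous sites above 10% editing, N and S, and below 5%, Nw and Sw. If weak sites favour A and selection removes stronger unwanted editing at least as efficiently, at most NA = S × Nw/Sw strong sites favour A. Expect at least NA × RN + (N − NA) × RS changes to G, using background nonsynonymous and synonymous rates. A total significantly below simulations of that expectation would suggest that editability matters.

Even in cephalopods, slowed replacement is disputed. See whether your answer holds when you swap species, and then when you alter what counts as ancestrally edited.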